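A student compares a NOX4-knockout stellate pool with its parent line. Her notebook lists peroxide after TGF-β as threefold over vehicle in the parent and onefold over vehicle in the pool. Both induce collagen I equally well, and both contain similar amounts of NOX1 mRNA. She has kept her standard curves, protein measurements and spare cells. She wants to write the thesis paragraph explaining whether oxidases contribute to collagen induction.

**1. What should she calculate first, and why?**

She needs H₂O₂ / (mg protein × hours) for parent and pool, each with vehicle and TGF-β. "Onefold" describes both an emptied system and one that is constantly active. If the pool's rates are high and flat, peroxide was never removed, and preserved collagen cannot show that it is dispensable.

**2. Does the mRNA result exclude NOX1?**

It does not, because partner proteins set NOX1 activity. After NOX4 loss, NOX1 can keep basal peroxide elevated with no change in expression, while their common subunit p22phox increases. She should profile p22phox, NOXO1, NOXA1 and RAC1 and verify changes on blots. That p22phox drives the effect remains a hypothesis.

**3. Which experiment would justify a conclusion?**

She should silence NOX1 transiently in the pool, because stable double knockouts may not be recoverable, and look for loss of both peroxide and collagen induction. Other laboratories report mixed outcomes, so she should also compare single and dual knockdowns in the parent and another line. Agreement would justify reporting redundancy.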